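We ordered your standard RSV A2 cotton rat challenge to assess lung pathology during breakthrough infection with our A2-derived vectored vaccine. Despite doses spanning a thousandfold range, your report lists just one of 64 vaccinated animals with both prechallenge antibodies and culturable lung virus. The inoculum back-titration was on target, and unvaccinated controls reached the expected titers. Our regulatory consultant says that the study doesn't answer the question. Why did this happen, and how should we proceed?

Most likely, the matched challenge left almost no window between seroconversion and lung protection, so responders cleared the virus while any nonresponders lacked antibody. Your consultant is right: one informative animal cannot exclude enhanced disease.

I would combine a subgroup B challenge, RSV B Wash 18537 at the usual 10^5 PFU, with doses at the edge of seroconversion. You need both, because higher doses cross-protect. Raising the A2 inoculum adds almost no breakthrough and tends to increase background alveolitis.

First, review antibody and lung titers animal by animal, retesting negatives with a sensitive F ELISA, since neutralization assays miss weak responses. Then pilot the B challenge with six to eight animals per group:

- If nearly all were seropositive and protected, extend the doses downward.
- Use a single immunization in two- to threefold steps, aiming for about three quarters seroconverting. For Ad26 prefusion F, start around 2×10^5 to 6×10^5 particles, although your vector's window may differ.
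- If breakthrough remains rare, try delaying challenge for three to six months while immunity wanes.

Size the main study from the breakthrough rate: at 40%, 20 informative animals takes 50, plus a margin. Include a protective dose and formalin-inactivated RSV, mock and prior-infection controls, with blinded day 5 histology. Compare seropositive infected, seropositive protected and seronegative infected animals separately with each control, since pooling can hide enhancement.

Retained nasal titers and lung RT-qPCR for NS1 can provide supporting evidence, although RNA alone does not prove replication. Agree on the definition of breakthrough with your regulator before committing more animals.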